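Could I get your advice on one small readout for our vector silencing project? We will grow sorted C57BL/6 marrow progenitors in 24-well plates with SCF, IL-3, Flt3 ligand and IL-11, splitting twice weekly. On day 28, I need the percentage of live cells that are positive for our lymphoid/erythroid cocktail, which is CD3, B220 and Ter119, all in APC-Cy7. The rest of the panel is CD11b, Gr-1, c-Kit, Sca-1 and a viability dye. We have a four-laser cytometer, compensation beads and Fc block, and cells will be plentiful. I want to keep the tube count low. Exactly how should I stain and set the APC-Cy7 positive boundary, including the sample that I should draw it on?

Start with what will probably be in the wells. Four weeks in SCF and IL-3 strongly favours mast cells and other myeloid cells, and you supply neither IL-7 nor erythropoietin. True cocktail-positive cells may be a percent or less, so misclassifying just 2% of everything else could outweigh your real signal.

That makes the choice of negative sample important. Cultured granular cells are more autofluorescent than fresh marrow, and beads resemble neither. Your other dyes also spread signal into APC-Cy7, even after correct compensation. The boundary therefore needs day-28 cells carrying the rest of the panel.

Simply leaving out the cocktail, called a fluorescence-minus-one control, captures both effects. However, it cannot show sticking by the three missing antibodies. Mast cells and macrophages carry abundant Fc receptors, and macrophages can also bind cyanine tandem dyes in a way that ordinary Fc block does not fully prevent. With so few true positives expected, that risk matters. Filling the empty channel with irrelevant APC-Cy7 antibodies of matching isotypes and amounts estimates this background without adding a tube, although the match is never perfect.

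Dead cells stick too, but your viability dye handles them. Counting is no obstacle either, because 100,000 live cells gives about 500 events at 0.5%.

Split day-28 cells into two million-cell tubes. Stain both for viability, Fc-block for ten minutes, then add the four other antibodies plus either cocktail or dose-matched APC-Cy7 isotypes. Incubate for 30 minutes, cold and dark, then wash. Compensate with single-stained beads, using part-killed cells for viability. Draw the boundary at the 99.9th percentile of the isotype tube’s live singlets and apply it unchanged. I am fairly confident in this, except for percentages near background.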